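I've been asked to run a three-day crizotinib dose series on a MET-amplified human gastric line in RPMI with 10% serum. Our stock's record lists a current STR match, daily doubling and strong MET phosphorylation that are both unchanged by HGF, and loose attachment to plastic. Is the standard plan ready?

Misidentification is the usual worry, but the STR profile answers it. I'm more interested in testing a blocker without supplying the pathway's activator, since there may be nothing to block. A fungal suppressor of plant immunity looks idle in just that way until the immune trigger is present.

The corresponding trap requires cells that need added ligand. Some Met-amplified cultures barely grow without HGF and so seem drug-insensitive. Labs report mixed results, making it something to check for each line, and our record is that check: these cells signal and divide equally well without it.

The drug therefore has active MET and real growth to inhibit. I'll run the series in ordinary medium and compare with vehicle as usual.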